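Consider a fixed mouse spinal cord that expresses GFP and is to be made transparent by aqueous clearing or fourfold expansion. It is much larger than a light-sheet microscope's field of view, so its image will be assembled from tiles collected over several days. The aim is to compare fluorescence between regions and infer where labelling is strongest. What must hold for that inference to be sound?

With optical factors equal, a tile's signal can be written as S = B × R, where B is its starting brightness and R is the fraction remaining when it is recorded. For two regions,

S(late) / S(early) = [B(late) / B(early)] × [R(late) / R(early)].

The measured ratio reflects biology only if the last factor is near one. In plain matching solution or deionized water it falls below one, because GFP in these cords fades during the run. Since each position is recorded at its own time, the mosaic alone cannot readily separate fading from anatomy.

We therefore need to keep R high. Adding 1% (w/w) EDTP (Quadrol) does so, giving visually stable signal for around a week in cleared cord and three to four days in expanded cord.

For clearing, remove lipids and include the EDTP in a solution of 25% urea, 22.5% sucrose, 22.5% antipyrine and 10% triethanolamine by weight. Cast the 2% agarose mount from that complete solution. For expansion, include it in the deionized water used to swell the sample and to image it. Light still lowers R, so minimize exposure. Geometry and optics also enter the measurement, so confirm size, refractive index and any expansion factor in the final medium.

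For other tissues, recipes or fluorophores, the effect on R has to be measured. EDTP can also increase B, as it does within an hour for GFP in cleared mouse brain slices, so final brightness alone would mislead. Put neighboring slices in fresh medium with and without 1% EDTP. Image identical fields at constant settings after one hour and after the whole intended duration and light dose. Then S(final) / S(one hour) cancels B. A higher value with EDTP justifies using it. Failing that, reduce dose or duration, and include EDTP only if its brightening permits less exposure.

For the GFP cord considered here, the benefit is already known, so prepare it with 1% EDTP from the outset.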